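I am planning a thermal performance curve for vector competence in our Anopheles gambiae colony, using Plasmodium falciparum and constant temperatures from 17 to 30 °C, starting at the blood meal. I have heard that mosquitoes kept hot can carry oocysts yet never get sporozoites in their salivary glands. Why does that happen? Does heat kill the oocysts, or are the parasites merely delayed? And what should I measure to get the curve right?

The effect is real in at least one laboratory pairing of your species, and heat causes it, but how is unsettled. Heat might injure established oocysts. It might instead act earlier, leaving oocysts that you can count but that never supply the glands. Delay does not explain it, because the sporozoites that do arrive come sooner in the heat.

In that pairing, nearly all oocyst-positive survivors become gland-positive at moderate temperatures. This share, called conversion, falls steeply above 28 °C to around one in seven at 30 °C, so an oocyst curve is about sevenfold too high there. Your strains may have a different threshold or drop, and you can measure both without knowing the mechanism.

First, divide each infectious feed among your temperatures, spacing them one degree apart near both ends. Conversion may fall near 17 °C too, so the cold end also needs gland dissections.

Second, count oocysts at their expected peak for each temperature.

Third, dissect about 10–60 mosquitoes daily per temperature for gland sporozoites, continuing until prevalence plateaus. Take the larger samples at the extremes, where positives may be scarce.

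Fourth, fit the two datasets jointly. Treat oocyst positives as binomial with probability O, and gland positives on day t as binomial with probability O × C × F(t). C is conversion, and F(t) is the share of converting mosquitoes that are gland-positive by that day. Let all three vary with temperature, so that fewer infections, failed conversion and faster development each have their own term. Fixing C at one would force the model to misread the missing sporozoites as fewer infections or slower development. The model takes infected and uninfected mosquitoes to survive equally well.

Finally, draw your competence curve through O × C, and report development time as a separate curve.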